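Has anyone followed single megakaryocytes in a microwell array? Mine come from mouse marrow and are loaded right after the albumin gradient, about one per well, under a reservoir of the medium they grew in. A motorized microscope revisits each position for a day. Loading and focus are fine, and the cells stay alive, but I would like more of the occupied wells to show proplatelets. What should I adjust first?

Change the reservoir to warm, serum-free DMEM, and load the cells in it immediately after a gentle serum-free wash. In an array, just as in a dish, proplatelet formation is largely a G1 event. Your present medium promotes cycling, while starvation is thought to arrest cells in G1.

Keep serum for the preceding three to four days, when ploidy builds (DMEM, 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin). You can drop hirudin at loading, even though marrow cells usually need it with serum present.

This is one lab's finding and others' results vary, so load paired arrays, with and without serum, from at least three independent cultures. Give them separate reservoirs and identical thrombopoietin. Visit each position hourly for 24 hours, then divide proplatelet-positive megakaryocytes by all megakaryocytes and multiply by 100. Account for dead or escaped round cells, which can create a false improvement, and make sure the extensions are beaded and stain strongly for tubulin.

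Retain the serum array if you later test stimulants, since starvation could hide their effects.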